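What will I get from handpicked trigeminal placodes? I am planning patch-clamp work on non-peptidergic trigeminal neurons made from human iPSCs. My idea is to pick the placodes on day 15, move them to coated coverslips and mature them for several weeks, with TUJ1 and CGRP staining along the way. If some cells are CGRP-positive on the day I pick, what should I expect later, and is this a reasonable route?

CGRP in these cultures persists only when other cells stay with the placodes, so expect it to largely disappear soon after picking, even if you see it on day 15. That spoils experiments on CGRP release, which call for replating the whole culture. You want non-peptidergic neurons, however, and picking gives you exactly those. Use Matrigel and forskolin, which reduce apoptosis compared with polyornithine/laminin without preserving CGRP. Go ahead and pick, and use your planned staining to confirm TUJ1-positive, mostly CGRP-negative neurons before you record.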